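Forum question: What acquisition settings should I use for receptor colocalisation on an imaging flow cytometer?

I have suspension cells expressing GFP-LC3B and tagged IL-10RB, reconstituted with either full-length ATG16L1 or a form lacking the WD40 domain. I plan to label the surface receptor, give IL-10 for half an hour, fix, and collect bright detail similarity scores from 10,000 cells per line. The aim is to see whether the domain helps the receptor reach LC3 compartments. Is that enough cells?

Best answer: Sample preparation matters more than cell number here. IL-10RB probably meets LC3 only briefly, so after cytokine alone both lines may score near background on any snapshot instrument. Pretreat both with bafilomycin A1, starting at 75–100 nM for one to two hours, and keep it present during labelling and stimulation. Slower turnover should let overlap accumulate, more so with full-length ATG16L1. Although the drug blocks V-ATPase-driven LC3 lipidation, which also needs WD40, this readout survives it. Evidence is limited, so confirm that your two lines separate on your cytometer.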